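Mouse serum stripped of apoB lipoproteins draws plenty of cholesterol from macrophages, yet little leaves through the transporter ABCA1. Human serum would lead me to expect severalfold more by that route, possibly because it holds more of the transporter's preferred acceptor.

Nursing mice also defy expectation. With their pups present they hardly bury marbles, so a drug test designed around other mice has no burying left to reduce. Both designs inherit a number from a different population.

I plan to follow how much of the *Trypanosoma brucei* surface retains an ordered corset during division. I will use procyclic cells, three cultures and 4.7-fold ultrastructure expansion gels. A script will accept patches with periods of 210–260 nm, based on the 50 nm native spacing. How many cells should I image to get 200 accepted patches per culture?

That depends on the acceptance rate, which rests on an inherited number too. The gel stands where human serum and ordinary mice stood. Since the corset expands further than the gel, I would reject good patches, underestimate order and book ever more imaging to compensate.

The period to expect is about 300 nm, apparently sixfold, although cell length and round axonemes stay near 4.7-fold. Structures probably swell according to composition. I will first search ten flat patches across 190–470 nm, then centre the window on their mean, probably spanning 240–380 nm. Only then will I count accepted patches per cell and divide 200 by that yield.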